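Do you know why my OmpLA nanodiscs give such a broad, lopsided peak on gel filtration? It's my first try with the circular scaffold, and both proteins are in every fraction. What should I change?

My best bet is a mixture of discs with different amounts of lipid and different numbers of OmpLA, usually because the assembly ratio is off. Both proteins would appear throughout, since all those species overlap on the column.

A peak leaning towards the void suggests too much lipid, aggregates or several OmpLA in a roomy disc, while a late tail suggests too little lipid. If two barrels nearly fill your ring, doubles may also run late, because the second displaces lipid inside a fixed belt. Run small assemblies at your current lipid ratio and about 25% either side. For an 11 nm scaffold, start near 50 to 60 POPC per scaffold, and go lower for a 9 nm one. Use eight to ten scaffolds per OmpLA to favour single occupancy, then remove empties using a tag unique to OmpLA, if you have one. Include 1 to 2 mM EDTA, because calcium promotes the active dimer, which digests phospholipids.

Next I would suspect the scaffold, since circularization also produces larger rings that make larger discs. Look for a ladder on SDS-PAGE, and repurify the monomer if you see one.

Poorly folded OmpLA is the third candidate. Compare boiled and unboiled samples of your stock and fractions, as the folded barrel runs faster. If the early fractions contain unfolded protein, clean up the refold by ion exchange or gel filtration.

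The quickest way to separate these is to assemble empty discs alongside. A broad empty peak points to the lipid ratio, scaffold or detergent removal, while a sharp one points to OmpLA or its loading. For both, dissolve the lipid fully in at least twice its molar amount of cholate, incubate the mixture for an hour, then add 0.5 to 0.8 g of damp Bio-Beads per mL in portions and leave overnight. Work at 4 °C for POPC or about 25 °C for DMPC, and spin before injecting.

Meanwhile, rerun a narrow central cut of your current peak. If it comes back sharp at the same volume, you may already have usable discs. If copy number matters, remove empties and check by calibrated densitometry, expecting one OmpLA per two scaffolds for singles.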